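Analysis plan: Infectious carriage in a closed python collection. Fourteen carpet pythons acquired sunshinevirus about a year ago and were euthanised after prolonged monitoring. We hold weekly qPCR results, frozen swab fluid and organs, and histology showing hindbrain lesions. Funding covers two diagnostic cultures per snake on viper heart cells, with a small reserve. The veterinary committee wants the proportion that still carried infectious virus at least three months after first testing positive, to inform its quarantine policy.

These infections were months old, and at that stage lesions do not identify the specimens that will grow virus. Culturing hindbrain could put the estimate near zero and wrongly support a shorter quarantine.

For each snake, we will therefore rank all oral-cloacal swabs from month three onward by qPCR load. The highest will be vortexed, clarified, filtered at 0.45 µm and cultured with antibacterial and antifungal agents. The second culture will receive clarified homogenate of pooled liver and kidney. We will passage weekly alongside samples from uninfected snakes, look for syncytia and confirm by supernatant qPCR. If both cultures fail, the reserve will fund another high-load swab.

The estimate will be the number of snakes with any confirmed culture divided by the number tested. We will report it as a minimum, because failed culture does not exclude infection. A positive swab shows infectious shedding only on its collection date. Support for this specimen ranking is thin, so swab and tissue results will also appear separately, noting that swabs were chosen from many dates.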